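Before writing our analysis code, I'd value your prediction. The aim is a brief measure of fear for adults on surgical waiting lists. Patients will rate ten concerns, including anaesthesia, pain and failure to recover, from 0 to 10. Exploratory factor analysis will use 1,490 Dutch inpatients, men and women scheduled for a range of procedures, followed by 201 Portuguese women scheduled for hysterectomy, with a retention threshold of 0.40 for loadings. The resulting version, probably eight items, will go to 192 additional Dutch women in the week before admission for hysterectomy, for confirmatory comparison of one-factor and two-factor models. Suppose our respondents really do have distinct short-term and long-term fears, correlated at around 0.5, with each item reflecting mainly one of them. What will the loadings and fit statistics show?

Factor analysis works from the pattern of correlations among items. Two items reflecting the same fear correlate at about the product of their loadings, while items reflecting different fears correlate at that product multiplied by the factor correlation. With illustrative loadings of 0.75, you would see correlations of about 0.56 within each set and 0.28 between sets. A single factor cannot reproduce those two blocks.

Refining and confirming the scale in hysterectomy patients could make the structure specific to them, if it were discovered only there or if the items clustered differently in other patients. But your largest sample is 1,490 men and women having varied procedures, so a grouping peculiar to hysterectomy would show up as a disagreement between samples. Differences in how frightened the groups are would mainly shift the means. With the two fears you describe present in your respondents, the sampling should not change the result.

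Expect both exploratory analyses to give two factors, with somewhat noisier loadings in the Portuguese sample. Use an oblique rotation such as oblimin, since an orthogonal one would turn the factor correlation into apparent cross-loadings. Anaesthesia and pain should load on the short-term factor and failure to recover on the long-term one. Main loadings should be roughly 0.6 to 0.85, with cross-loadings mostly below 0.3. For eight items, the first two eigenvalues might be about 3.8 and 1.6, with the rest well below 1.

In the confirmatory sample, 192 women are enough to separate the models clearly. As rough estimates, the two-factor model should give a CFI of 0.95 or higher, an RMSEA below 0.08, an SRMR near 0.04 and a factor correlation between 0.35 and 0.65. The one-factor model should fit poorly, with a CFI around 0.7 to 0.8 and an RMSEA near 0.2. That would support scoring separate short-term and long-term subscales.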